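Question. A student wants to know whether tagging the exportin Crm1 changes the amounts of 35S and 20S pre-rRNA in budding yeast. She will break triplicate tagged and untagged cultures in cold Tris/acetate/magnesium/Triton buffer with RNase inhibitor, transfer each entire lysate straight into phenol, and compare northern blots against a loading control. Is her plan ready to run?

Model answer. The complexes pass through an extraction buffer, where delicate associations may come undone and later be scored as absent. RNA–DNA hybrids at newly induced genes, for example, can escape detection, probably because they do not outlast DNA preparation. In Crm1 pulldowns, this very buffer can lose all pre-ribosome signal. Recovery then calls for phosphate/NaCl with EDTA, fluoride, vanadate and NP-40, although the difference is unexplained.

For dissociation to lower an RNA signal, however, the released material must be discarded. Here everything goes into phenol. Crm1 may well let go of its cargo, but each pre-rRNA enters the extraction whether bound or free, and phenol would separate it from protein anyway. The totals are unaffected, so she can proceed with the standard buffer.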